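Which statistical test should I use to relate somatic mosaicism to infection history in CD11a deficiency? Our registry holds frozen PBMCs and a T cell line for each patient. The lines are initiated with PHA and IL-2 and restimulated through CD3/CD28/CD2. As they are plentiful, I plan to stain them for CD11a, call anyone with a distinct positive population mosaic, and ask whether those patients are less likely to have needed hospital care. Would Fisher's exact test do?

Fisher's test suits a small two-by-two table, but your screen would put mosaic patients in the wrong column. Lines prepared that way have no detectable surface LFA-1, even from patients whose uncultured PBMCs contain roughly 1–3% revertant cells. You could end up with an empty mosaic group.

Deficient T cells proliferate normally with CD3/CD28. The revertants, which are memory T cells, appear not to with CD3/CD28 or PHA, although that observation still awaits proper testing. Whatever the cause, a negative line cannot exclude mosaicism. Classify your patients as follows.

1. Thaw the PBMCs and examine them without expansion. This is the change that matters most. If a patient's vials have run out, record the status as unknown until you can obtain blood.

2. Stain for viability, CD11a, CD3, CD4, CD8, the γδ receptor and memory markers, with a healthy control alongside. Look for a distinct CD11a-positive population among memory T cells.

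3. Sort any such population and sequence *ITGAL* without growing the cells. Call the patient a confirmed revertant if you find a restored allele or a compensating mutation.

The screen itself needs no culture. Should you later want a revertant line, first stimulate dye-labeled, unsorted PBMCs for five days. Stain CD11a only on a baseline aliquot and at harvest, keeping antibody out of the growing culture. Compare division and absolute counts of positive and negative cells within the same CD4, CD8 or γδ subset, and avoid relying on memory gates, which activated naive cells will enter. Division would justify trying a sort with feeder or cytokine support, though success isn't assured. If you just need expandable, patient-matched positive cells, repair the deficient line with CRISPR-Cas9 and a donor template.

For the registry question, assign mosaic status from the uncultured PBMCs and run Fisher's test on those assignments.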